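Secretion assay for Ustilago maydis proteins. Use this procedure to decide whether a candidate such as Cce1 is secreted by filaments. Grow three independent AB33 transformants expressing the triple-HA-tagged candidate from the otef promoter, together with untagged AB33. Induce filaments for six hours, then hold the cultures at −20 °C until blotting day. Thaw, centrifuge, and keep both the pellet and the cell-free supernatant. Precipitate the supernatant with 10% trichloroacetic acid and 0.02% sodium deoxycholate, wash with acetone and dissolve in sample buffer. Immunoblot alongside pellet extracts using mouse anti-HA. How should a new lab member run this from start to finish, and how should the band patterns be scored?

If I imagine wrongly calling Cce1 secreted, I trace the error to intracellular protein entering the medium. Lysis during six hours of healthy growth should be modest, but here whole cultures are frozen before the cells are removed. Slow freezing without cryoprotectant, followed by thawing, damages membranes even in walled fungi. Since TCA concentrates the medium, leakage of just a few percent could give a convincing band. All three transformants would agree and untagged AB33 would stay blank, so neither check would expose it. I consider this likely.

I would therefore grow the strains, induce in nitrate medium for six hours, confirm filaments and centrifuge immediately. I would filter the supernatant through a low-binding membrane and only then freeze the two fractions separately. On blotting day, I would add deoxycholate and TCA, precipitate cold, wash with acetone and dissolve in sample buffer. I would blot known culture equivalents alongside pellet extracts, probing for HA and a cytosolic marker such as actin.

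I would score supernatant HA without actin as secreted, provided diluted pellet extract shows that comparable leakage would be detectable. Pellet-only HA means no detectable release, supernatant HA with actin is inconclusive, and no HA anywhere suggests failed expression or tag loss. Cultures already frozen whole need regrowing.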